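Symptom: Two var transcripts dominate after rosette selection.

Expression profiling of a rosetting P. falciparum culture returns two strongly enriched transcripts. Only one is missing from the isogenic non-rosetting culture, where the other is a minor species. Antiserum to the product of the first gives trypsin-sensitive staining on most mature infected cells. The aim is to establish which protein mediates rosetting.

The usual response is to pursue the exclusive transcript and treat the staining as confirmation. This assumes that each cell carries a single PfEMP1. Where two share a cell, a passenger is selected with the adhesin and can meet both criteria.

Remedy: Retain every abundant, enriched variant, including any weakly transcribed in the control.

1. Prepare NTS-DBLα and a separate adjacent CIDR from all candidates in the first round.

2. Assay binding to uninfected erythrocytes by flow cytometry, starting with 100 µg/ml for one hour on ice. Include positive and negative NTS-DBLα controls.

3. Test IgG to each NTS-DBLα for rosette disruption at 0.1–100 µg/ml for one hour at 37°C, against an irrelevant-variant control.

4. Stain both cultures with all antibodies, and resolve overlap using anti-CIDR IgG, cross-adsorption and two-color labeling. This check matters because co-display is poorly documented.

Accept the variant supported by staining, binding and disruption together. Suspect a passenger when both functional assays are negative, since a non-blocking antibody alone proves little.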